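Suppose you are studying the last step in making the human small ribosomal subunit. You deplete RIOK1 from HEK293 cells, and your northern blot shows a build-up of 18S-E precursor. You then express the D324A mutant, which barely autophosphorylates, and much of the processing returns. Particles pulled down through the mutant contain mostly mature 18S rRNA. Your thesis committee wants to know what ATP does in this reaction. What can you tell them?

You can say that the mutant supports processing and that repeated ATP turnover appears unnecessary. You cannot yet say that catalysis is dispensable. An enzyme that splits one ATP and keeps the products looks dead, yet one event may be all a particle needs. Indeed, D324A on matured subunits appears to hold ADP and a phospho-aspartate. That is inferred from structural density, so we don't know how fast they form.

Here is how you take the problem apart. First, ask whether the assay that earned the mutant its label could see one turnover. Autophosphorylation does not settle that, and a free-phosphate assay would miss retained products.

Second, get particles that have yet to react, because yours are mostly finished. Deplete RPS26 to enrich uncleaved precursors, and test adding it back, since ATP alone stimulates their cleavage only partly.

Third, give wild-type and mutant reactions buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP for an hour. Shorten the RNAs with an oligonucleotide and RNase H so that a denaturing gel can separate them. Calculate mature/(mature + precursor) and compare it with buffer.

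Fourth, let the analogue guide your conclusion about hydrolysis. If it stimulates processing, binding probably suffices. If it fails, you remain uncertain, because it may mimic ATP poorly.

Fifth, and this is the step I most want you to remember, find out what the mutant holds on the particle. If you have a map, compare the fit of ATP with that of ADP plus a phosphorylated residue. Otherwise, run a single turnover with alpha-labelled ATP and denature the sample, so that bound ADP gets counted.

Sixth, measure release separately by blotting for RIOK1 relative to a core ribosomal protein. A mutant that piles up on finished subunits probably has trouble leaving them.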